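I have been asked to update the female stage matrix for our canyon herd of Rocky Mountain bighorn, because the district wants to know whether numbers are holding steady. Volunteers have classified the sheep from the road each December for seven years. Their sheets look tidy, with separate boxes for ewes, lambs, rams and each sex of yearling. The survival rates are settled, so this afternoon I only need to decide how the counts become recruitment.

Tidy boxes do not guarantee correct ages. Yearlings of both sexes probably slipped into the ewe box, in unknown numbers each December, so lambs per ewe would shortchange my adults.

I'll sidestep that by dividing each year's lambs by ewes plus all yearlings to get R. To cancel the dilution, my matrix must produce 0.5 × R × (A + 2Y) female lambs from that same December's adult females (A) and yearling females (Y). Those yearlings aren't mothers. Each simply represents herself and one male in my denominator, assuming the volunteers encounter equal numbers of both.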